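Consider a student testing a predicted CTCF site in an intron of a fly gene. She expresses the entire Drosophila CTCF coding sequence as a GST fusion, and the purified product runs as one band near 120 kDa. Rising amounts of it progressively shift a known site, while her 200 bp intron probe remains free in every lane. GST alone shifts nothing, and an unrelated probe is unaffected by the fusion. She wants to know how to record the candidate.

She should record it as negative for binding under these conditions.

An unshifted probe needs a second look when the protein consists only of the eleven zinc fingers of Drosophila CTCF. That fragment can overlook genuine sites, perhaps because other residues assist binding or because it folds less well by itself. This student, however, expressed the whole coding sequence, and the product has the size expected of the intact fusion. Missing portions of the protein cannot explain her result.

The ordinary reading of the controls therefore applies. The known site shows that the preparation is active and that complexes survive in the gel. The titration guards against having picked a single amount that was too low. The GST and unrelated-probe lanes show that the control shift comes from neither the tag nor indiscriminate sticking to DNA.

No further construct is needed. She can write that full-length GST-CTCF did not detectably bind the intron fragment in vitro, state the range of protein tested, and move on to her next candidate.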